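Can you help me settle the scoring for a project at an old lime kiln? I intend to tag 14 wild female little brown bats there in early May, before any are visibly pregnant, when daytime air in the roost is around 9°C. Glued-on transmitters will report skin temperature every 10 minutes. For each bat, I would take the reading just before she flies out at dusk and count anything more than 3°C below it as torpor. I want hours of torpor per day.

A quick calculation could credit your coldest bats with the least torpor. At cool sites, some wild female little brown bats read cold for days or right up to departure. If a bat's dusk reading were 17°C, her cutoff would be 14°C, and an afternoon at 15°C would count as normal.

Before scoring, plot every trace with air temperature and departures. Mark three possible reference values: the dusk reading, the most common reading, and the 80th percentile of her pooled readings. The percentile is workable, but it also sinks unless more than about a fifth of her readings are warm.

Trust only references on a warm plateau, above about 32°C. If all three qualify, use your rule. If only some do, subtract 3°C from a warm one and report how the choice changes the hours. If none does, check tag attachment, discard faulty readings, and first try using any warm spells as the reference. Failing that, flag her hours as unreliable and repeat the analysis without her. Report daily minimum skin temperature for everyone.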